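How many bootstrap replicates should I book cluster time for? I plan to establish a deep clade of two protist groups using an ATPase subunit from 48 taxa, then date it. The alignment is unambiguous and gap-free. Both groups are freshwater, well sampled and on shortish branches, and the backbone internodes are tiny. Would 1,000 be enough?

Misalignment would be most readers' first concern, but yours is unambiguous.

What I notice is that your groups share a second characteristic that can boost the score. Replication then only measures a biased score more precisely. In fly guts, larger stem cells have more irregular outlines, so an enlarging treatment mimics a shape defect however many cells you count.

Your protists' short branches suggest that they retain many ancestral residues. They could end up together just because faster lineages attract each other, and you would date an ancestor that was never theirs alone.

A thousand is plenty, but first book about four rounds of 100 parsimony analyses, each with one random sequence added. These tend to attach to divergent taxa. After each round, remove taxa attracting at least 5%. Also count unique substitutions at nearly invariant columns, then repeat both measures with only each lineage's slowest member, because close relatives hide each other's divergence. If both rankings keep your groups slowest, even 100% support cannot exclude artifact, so postpone dating until independent evidence corroborates the clade.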